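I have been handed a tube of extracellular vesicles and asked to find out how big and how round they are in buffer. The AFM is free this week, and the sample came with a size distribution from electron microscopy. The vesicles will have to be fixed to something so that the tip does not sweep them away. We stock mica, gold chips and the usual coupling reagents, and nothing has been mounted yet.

My instinct is to avoid polycations and use EDC/NHS on our gold, but that could be the harsher option. A mixed carboxyl/methyl monolayer probably drags membranes down through hydrophobic contact and direct anchoring. I could catch fewer vesicles and get about half their true diameter. If they burst or the big ones never stick, no arithmetic will bring them back.

So I will start with freshly cleaved mica and give it three 30-minute incubations: 0.01% poly-L-lysine, 0.2% glutaraldehyde, and vesicles in amine-free buffer. Each gets a thorough PBS rinse. I will scan within a day, under PBS, tapping with a cantilever near 0.1 N/m.

I need height H and tip-corrected diameter D for around 100 vesicles, giving suspension diameters of (D²H)^(1/3). Fragments can look round, so average H/D will not reassure me. I will plot it against size to see whether bigger vesicles slump more.

The case for mica rests on little evidence, so the electron microscopy gets the last word. If the large vesicles are missing, I will try another surface.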